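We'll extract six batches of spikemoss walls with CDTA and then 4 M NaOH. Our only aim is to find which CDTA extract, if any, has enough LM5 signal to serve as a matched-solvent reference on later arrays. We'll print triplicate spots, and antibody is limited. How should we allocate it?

Probing for pectin only in CDTA is the usual economy, and it leaves one fraction unseen. That misleads when the target goes mostly into the unseen fraction and the measured one is taken to represent the whole. Spikemoss invites this error, since its pectin epitopes appear mainly in NaOH, where even JIM5 still detects homogalacturonan despite ester removal. A profile of these walls would need every pectin antibody on the alkali extract.

You, however, are choosing among the CDTA solutions themselves. Galactan released afterwards cannot change what they contain, and a weak signal would correctly tell you that a solution makes a poor reference. Use LM5 on the six CDTA extracts alone, and compare unsaturated spots at equal dilutions.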